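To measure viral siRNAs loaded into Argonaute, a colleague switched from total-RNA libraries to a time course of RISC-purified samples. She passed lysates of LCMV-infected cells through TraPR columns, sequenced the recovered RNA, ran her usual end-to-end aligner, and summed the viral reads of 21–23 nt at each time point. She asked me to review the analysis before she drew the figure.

Most people would likewise trust purification plus size. However, LCMV 5′-end fragments survive RISC purification despite appearing largely Dicer-independent, and their 20-nt peak tails into her window. Their signature is a non-templated 5′ G, which end-to-end alignment hides as a mismatch or loses with the read.

She should realign with soft clipping, measure lengths including clipped bases, and count terminal reads carrying that G separately. Other terminal reads should remain, since likely siRNAs gather there. Exclusion may sacrifice some Dicer products, so each time point needs both filtered and unfiltered totals.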